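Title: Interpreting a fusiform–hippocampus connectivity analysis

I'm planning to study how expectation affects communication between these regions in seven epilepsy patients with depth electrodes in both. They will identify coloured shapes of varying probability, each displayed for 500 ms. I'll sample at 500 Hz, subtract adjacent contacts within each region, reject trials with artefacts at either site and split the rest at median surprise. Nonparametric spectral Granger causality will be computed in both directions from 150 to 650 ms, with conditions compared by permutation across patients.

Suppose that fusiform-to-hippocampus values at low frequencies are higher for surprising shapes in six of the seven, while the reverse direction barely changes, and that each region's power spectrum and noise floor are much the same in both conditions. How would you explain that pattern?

If I imagine this result later proving wrong, my first suspect is unequal signal quality. A cleaner recording of a shared rhythm can appear to drive a noisier one, and permutation would faithfully confirm that bias. But a fixed difference between regions is present in both conditions. To create this contrast, signal quality or mixing would have to change with surprise, and the similar spectra and noise floors leave little room for that. Local bipolar subtraction removes the common reference and most distant signal, while the median split balances trial numbers. I think this explanation is unlikely.

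What could get past those checks? Granger causality only sees the two sites, so a third region could reach the fusiform first and the hippocampus later, more consistently on surprising trials. Stimulus-locked responses with different latencies could do something similar, since the window contains an evoked response that is hardly stationary. To explain the whole effect, though, that shared drive would have to change appreciably while leaving low-frequency power much the same at both sites. That is possible, but a larger evoked response to surprise would usually show in the spectra. I would repeat the calculation after subtracting each condition's average response, and with trial pairings shuffled within condition. I expect the contrast to survive subtraction and vanish with shuffling, although neither check excludes an unrecorded source.

I would therefore read the pattern as stronger directed coupling from fusiform to hippocampus for surprising shapes: earlier fusiform activity better predicts hippocampal activity, beyond what the hippocampus's own past provides. That fits visual cortex passing forward a prediction error, without establishing the signal's content or a direct connection. Provided the permutation test supports it, I would report it that way, as a broad low-frequency effect, since a 500 ms window resolves only about 2 Hz.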